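A signal that can pass between neighbours may make a cell seem to have something it lacks. Two things I've been reading bring this home.

Immunologists catch single cells' antibody output in tiny open cups called nanovials. While the cups are loaded together, even on ice, antibody wanders between them, and non-secretors get scored as secretors. Washing afterwards can't remove it, so it has to be intercepted beforehand.

A male marmoset with a transgenic littermate can have glowing sperm with no detectable transgene in their DNA. Immune cells acquired from the sibling before birth possibly deposit the fluorescent protein. The evidence is thin, but brightness alone could select the wrong breeder.

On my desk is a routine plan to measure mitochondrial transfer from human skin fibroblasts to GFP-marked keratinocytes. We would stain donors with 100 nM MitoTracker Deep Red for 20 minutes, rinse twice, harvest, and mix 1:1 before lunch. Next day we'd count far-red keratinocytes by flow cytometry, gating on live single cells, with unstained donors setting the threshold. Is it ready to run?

This also treats brightness as proof of possession, in cells that could have borrowed it. The fibroblasts stand where the secreting cells did, the medium connects everything, and the keratinocytes could cross my gate as misleadingly as those sperm. I suspect that continuing dye release would inflate the transfer rate, and unstained donors can't reveal that. As with the cups, I must act before mixing, though by waiting instead of adding a blocker.

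The plan needs another day, so that loose dye leaves the donors before they meet recipients. After staining, I'll rinse with PBS, wash five times, leave them attached in dye-free medium for 24 hours, and wash the pellet twice.

That timing is supported by microscopy of other cells, and our cytometer may see fainter leakage. Each run will therefore include donors in a 0.4 µm insert for the full assay. I'll require almost no extra positives underneath, and no shift in median fluorescence.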